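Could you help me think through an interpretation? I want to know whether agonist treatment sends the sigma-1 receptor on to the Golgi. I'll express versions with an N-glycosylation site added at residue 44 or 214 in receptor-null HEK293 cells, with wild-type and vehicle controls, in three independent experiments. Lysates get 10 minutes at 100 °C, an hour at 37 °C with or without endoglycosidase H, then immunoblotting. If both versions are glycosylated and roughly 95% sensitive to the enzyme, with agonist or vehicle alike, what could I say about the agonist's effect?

Your readout depends on the glycan becoming resistant once it meets the processing enzymes of the medial Golgi, so the first question is whether these engineered glycans could do so. A glycan shielded by the protein or membrane can stay high-mannose despite export. To mislead you, though, that shielding would have to be nearly complete at two sites far apart in the sequence. HEK293 cells process glycans well, and added sites on a luminal domain are usually accessible. Sensitivity is also what you would expect of a known endoplasmic reticulum resident, so hidden bulk export is an unlikely explanation.

The other question is whether a transient visit could escape notice. Resistance is permanent, so receptor that reached the medial Golgi and returned would still register. Cycling through only the intermediate compartment or cis-Golgi would not, and a shift of a few percent could be lost in the blot. That limits the wording without undermining the result. Your wild-type and undigested lanes establish that the shift is due to the glycan, and near-complete cleavage shows that the digestion worked.

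You could therefore say that the agonist causes no detectable increase in trafficking to or through the medial Golgi at the dose and time tested. About 95% of the glycosylated receptor keeps immature glycans either way, consistent with its remaining in the endoplasmic reticulum. This leaves open redistribution within that organelle, but it is good evidence against substantial agonist-driven export through the Golgi.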